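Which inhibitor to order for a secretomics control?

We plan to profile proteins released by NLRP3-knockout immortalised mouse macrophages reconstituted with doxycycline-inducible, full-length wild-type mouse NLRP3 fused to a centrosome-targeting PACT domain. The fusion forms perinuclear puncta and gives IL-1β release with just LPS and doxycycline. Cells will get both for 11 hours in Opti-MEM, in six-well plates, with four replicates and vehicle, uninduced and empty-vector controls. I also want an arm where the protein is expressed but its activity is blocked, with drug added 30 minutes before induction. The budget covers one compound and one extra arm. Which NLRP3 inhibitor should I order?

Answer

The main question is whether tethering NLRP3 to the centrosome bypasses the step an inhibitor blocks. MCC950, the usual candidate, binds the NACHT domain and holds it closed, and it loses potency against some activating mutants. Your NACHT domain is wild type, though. Why, then, is it active without a trigger? Clustering may itself loosen the closed state, which would make MCC950 a gamble for your only arm.

That is just a suspicion, and the actual drug responses had to be measured rather than deduced. Clustered, trigger-free fusions tend to resist MCC950 despite pretreatment, yet remain sensitive to CY-09, oridonin and RRx-001, so they still appear to signal through the NACHT domain. The evidence covers few fusions, and the mechanism is unproven.

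I would order CY-09, reported to act at the ATP site. Before the proteomics, titrate it from 1.5 to 6 µM on your 11-hour schedule against IL-1β release, and confirm that the chosen dose leaves the fusion expressed.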